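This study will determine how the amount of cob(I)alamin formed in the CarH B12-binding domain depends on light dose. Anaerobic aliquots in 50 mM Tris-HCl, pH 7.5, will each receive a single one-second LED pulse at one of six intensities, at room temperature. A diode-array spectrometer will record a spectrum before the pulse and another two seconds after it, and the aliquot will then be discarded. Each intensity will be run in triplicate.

The analysis will use these samples as prepared. Buffer choice matters when CarH must hold Co(I) for many minutes, or when its lifetime is reported, because anaerobic conversion to Co(II) is faster in Tris than in phosphate. That conversion takes on the order of an hour, whereas each measurement here ends within seconds, so the loss is negligible and no second buffer is needed. We will subtract each dark spectrum, normalise the 388 nm change to protein concentration, and plot the mean and standard deviation against dose, stating the solution conditions.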